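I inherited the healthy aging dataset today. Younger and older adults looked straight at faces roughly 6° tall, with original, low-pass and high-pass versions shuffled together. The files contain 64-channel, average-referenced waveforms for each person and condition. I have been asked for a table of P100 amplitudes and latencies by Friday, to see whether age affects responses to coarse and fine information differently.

Fine detail in a small image at fixation is what catches my eye. Those high-pass faces could turn O1, O2 and Oz negative just when I want a positive peak. If that negativity changes with age, I could mistake it for a P100 effect. I'll make PO7 and PO8 my sites for the whole table.

The evidence is uneven and may not carry over to older people, so I need to see for myself. I'll view those five channels and the maps around 100 ms, split by age and filter, since lumping them could bury a flipped response. Positive shape in every panel decides what stays, whatever the age difference looks like.

I can't predict whether high-pass will be early, late, large or small, because labs conflict. I'll try 60 to 140 ms and extract the highest local maximum from every individual waveform. If picks pile up at 140, I'll widen the window and rerun everyone. Each pick must precede the N170 at P7/P8, and any blank gets a polarity check. Then I can cross age with filter and hemisphere.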